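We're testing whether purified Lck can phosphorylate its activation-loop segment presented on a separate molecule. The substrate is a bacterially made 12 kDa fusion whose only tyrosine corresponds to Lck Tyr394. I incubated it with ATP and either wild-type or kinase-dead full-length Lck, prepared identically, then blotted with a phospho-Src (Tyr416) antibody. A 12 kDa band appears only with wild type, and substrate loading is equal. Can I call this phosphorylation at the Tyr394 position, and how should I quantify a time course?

Yes, you can. A borrowed antibody and a dead-enzyme control leave the position uncertain when the protein in the band has other tyrosines that could be phosphorylated. That is the likely reason anti-phospho-HIPK2 (Tyr361) still detects bacterial DYRK1A-Y321F. Your substrate has one tyrosine and runs far below Lck, so its band contains no competing phosphotyrosine. You don't need a phenylalanine mutant or mass spectrometry for this assignment.

Go ahead with an ordinary time course. Start the reactions with ATP, remove equal aliquots into SDS sample buffer, and include time zero and matched kinase-dead reactions. Keep exposures within the linear range. For each point, measure the 12 kDa phospho-band, subtract the kinase-dead background and divide by total substrate. Repeat with independent reactions and use the early, linear part of the curve to compare relative rates.

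Name the antibody and report that Lck phosphorylates the fusion at the residue corresponding to Tyr394. That statement applies to the substrate band, so keep any signal from full-length Lck outside your measurement box.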